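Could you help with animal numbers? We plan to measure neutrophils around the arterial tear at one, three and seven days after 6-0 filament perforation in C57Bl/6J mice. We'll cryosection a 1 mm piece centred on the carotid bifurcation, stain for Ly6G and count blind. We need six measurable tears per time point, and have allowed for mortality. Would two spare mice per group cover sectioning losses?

Your estimate of spares depends on the wound being inside a small piece chosen in advance. Yet an unsteered, stiff object need not follow a vessel round its curves. It may break out earlier, and then the losses are systematic.

Your filament must negotiate a sharp turn as the internal carotid enters the skull. In C57Bl/6 mice it usually seems to perforate that proximal stretch, probably because of the turn. A bifurcation piece could therefore miss most tears, perhaps up to nine in ten, though the evidence is thin. Two spares wouldn't cover that, and counting around intact wall would misrepresent the response to injury.

Change the specimen before fixing the numbers. In freshly euthanized pilots of your strain, push the same filament about 2 mm past resistance, leave it in, and record its exit. Expect some variation. In study mice, take everything from the carotid canal's inner opening to just beyond the bifurcation, watching as you make the proximal cut. Section from that end and centre your counts on a confirmed breach. This should recover more tears, but the yield is unvalidated, so set your spares from the fraction recovered in the first batch.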